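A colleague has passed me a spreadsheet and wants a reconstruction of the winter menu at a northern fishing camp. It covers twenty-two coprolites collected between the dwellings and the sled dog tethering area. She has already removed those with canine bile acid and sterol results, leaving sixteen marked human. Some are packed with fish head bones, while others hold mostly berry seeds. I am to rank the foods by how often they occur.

A quick ranking could put dog feed at the top of the family menu. Her screening does not guarantee that the remainder are human, because faeces can pass the lipid test and still yield mainly dog DNA. Scavenging human waste is one possible reason, though it is untested. I therefore cannot wave through the berry-rich specimens either.

Before ranking anything, I will request DNA from about 0.25 g of the centre of all sixteen, with 2–4 million shotgun reads each. I will drop duplicates and anything under 24 bases, then make lowest common ancestor assignments against a wide reference set containing people, dogs and livestock.

My spreadsheet needs columns for dog reads, human reads, dog/(dog + human), fragment length and terminal C-to-T damage. There is no proven dividing value, so I need blanks and coprolites of secure origin. Sediment controls matter especially, since DNA could have seeped from the tethering area. I should also ask whether dogs were eaten.

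The menu will rest on specimens where authentic DNA supports the human lipids. I will list dog-dominated ones separately as possibly canine, and leave those without usable DNA unconfirmed.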